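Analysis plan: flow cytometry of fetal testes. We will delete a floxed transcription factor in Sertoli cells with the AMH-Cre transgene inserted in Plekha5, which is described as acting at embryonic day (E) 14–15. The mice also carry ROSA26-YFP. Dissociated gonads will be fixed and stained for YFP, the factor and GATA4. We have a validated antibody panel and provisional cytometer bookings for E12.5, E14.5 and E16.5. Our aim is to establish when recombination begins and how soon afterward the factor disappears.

The usual approach treats E12.5 as the negative baseline, but a published deletion date shows only that recombination has happened by then. This driver can label essentially all Sertoli cells by E12.5, with the target protein gone about a day later. Our provisional schedule could miss onset entirely, and gates set on Cre-positive E12.5 samples could count real signal as background.

1. We will move collections to E11.5, E12.5 and E13.5, adding E14.5 to confirm loss or catch a more stable protein. E11.5 embryos lack cords and will be sexed by PCR.
2. Cre-negative littermates will set the YFP gate. Embryos carrying Cre and the reporter with wild-type target alleles will show labeling without knockout effects.
3. One gonad per embryo will go to cytometry and the other to sectioning. GATA4 also marks other somatic cells, so sections are needed to identify Sertoli cells by cord position, once cords exist, and to exclude the PAX8-positive rete testis, where the driver is inactive. We will not rely on AMH or SOX9, which can fade after loss of a regulator.
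4. For each embryo, we will calculate YFP-positive Sertoli cells divided by all Sertoli cells from sections, and factor-negative YFP-positive cells divided by all YFP-positive cells from cytometry. Neighboring cells that express the factor will serve as staining controls.
5. We will confirm excision by PCR on sorted fetal YFP-positive cells. Retained protein does not imply failure, because RNA and protein outlast excision. Newborn samples are unsuitable because recombined cells may have died.
6. Each transition will be reported as an interval between stages. If the earliest stage is fully labeled, we will report recombination "by" that stage.

The early timing rests on limited imaging of one colony and one target, and other laboratories' results are mixed. E11.5 is not a proven negative, so we will check it and the protein lag in our first litters before fixing the remaining bookings.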